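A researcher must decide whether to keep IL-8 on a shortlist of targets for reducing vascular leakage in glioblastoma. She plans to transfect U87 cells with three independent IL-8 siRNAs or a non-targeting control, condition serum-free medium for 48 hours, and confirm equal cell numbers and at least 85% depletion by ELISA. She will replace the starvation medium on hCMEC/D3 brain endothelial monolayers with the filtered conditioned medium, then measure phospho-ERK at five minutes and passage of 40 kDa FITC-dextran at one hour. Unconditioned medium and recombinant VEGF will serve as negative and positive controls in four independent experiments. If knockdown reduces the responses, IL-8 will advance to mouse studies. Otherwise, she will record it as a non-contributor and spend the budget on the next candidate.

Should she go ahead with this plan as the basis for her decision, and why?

Medium conditioned by U87 cells for 48 hours contains many things besides IL-8, and is likely to be rich in VEGF. Several of these factors can activate ERK and loosen endothelial junctions. The knockdown therefore asks whether IL-8 is necessary while all the others remain at full strength, whereas the researcher intends to record whether it contributes at all.

Her controls deal well with several familiar problems. Agreement among three siRNAs would make an off-target effect unlikely, the ELISA excludes failed depletion, and equal cell numbers exclude a weaker medium caused by cell loss. Changing the medium can itself activate ERK within five minutes, but the unconditioned control will reveal that. Recombinant VEGF shows that the monolayers can respond.

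None of these shows that the response would fall if one active ingredient were removed. Imagine that the cells respond maximally to ten units of stimulus, and that the medium supplies fifteen from IL-8 and twenty from other factors. Removing 85% of the IL-8 leaves about twenty-two units, so the response stays the same even though IL-8 supplied over two fifths of the input. Both readouts could sit on such a plateau, and four experiments would simply reproduce it. If IL-8 is very abundant, even the residue after knockdown might stimulate its receptors substantially.

We cannot know from the description that the assay is saturated, but the risk is considerable with undiluted medium from such an active secretory line. Notice that it affects the two outcomes unequally. A reduction would be informative, while no change would be ambiguous, and that is the outcome on which she would discard the target. Dilution addresses the problem by bringing the total stimulus into a range where losing part of it becomes visible.

She should therefore revise the plan before using it to decide. She should first titrate control conditioned medium for both readouts, then compare knockdown and control media at a dilution giving roughly half the maximal response. Reduced leakage there would support mouse studies. An unchanged response would justify moving on, with IL-8 recorded as making no detectable contribution in this model.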